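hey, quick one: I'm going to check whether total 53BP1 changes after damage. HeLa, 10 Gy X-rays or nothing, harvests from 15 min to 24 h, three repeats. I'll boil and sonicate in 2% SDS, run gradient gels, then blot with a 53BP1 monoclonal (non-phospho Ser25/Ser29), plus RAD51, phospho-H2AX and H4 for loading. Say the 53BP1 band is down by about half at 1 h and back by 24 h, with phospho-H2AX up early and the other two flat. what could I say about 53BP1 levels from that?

The obvious reading is that half the 53BP1 is degraded within an hour and replaced by the next day. Phospho-H2AX confirms the damage, flat H4 and RAD51 argue against uneven loading, and hot SDS with sonication should recover the chromatin-bound protein.

The trouble is your antibody. It recognises 53BP1 when Ser25/Ser29 are unphosphorylated, and that region is phosphorylated by ATM after irradiation. At 10 Gy, a substantial share of the protein could lose the epitope within minutes, then regain it as repair proceeds and the phosphates come off. That would give just this dip and recovery, mirroring phospho-H2AX, without any change in the amount of protein. None of your controls separates the two explanations, and all three repeats would show the same effect.

Rerun the same lysates with an antibody against a distant, phosphorylation-independent region. You could also treat a duplicate membrane with lambda phosphatase before probing with your current monoclonal, which avoids the SDS in the lysates inactivating the enzyme. If the independent antibody gives a flat line and phosphatase restores the 1 h band, the dip was epitope masking. If it persists in both, real loss becomes credible and is worth testing with a proteasome inhibitor.

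For now, you could say that the form unphosphorylated at Ser25/Ser29 falls transiently, most likely because it gets phosphorylated. You couldn't say that total 53BP1 changes.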